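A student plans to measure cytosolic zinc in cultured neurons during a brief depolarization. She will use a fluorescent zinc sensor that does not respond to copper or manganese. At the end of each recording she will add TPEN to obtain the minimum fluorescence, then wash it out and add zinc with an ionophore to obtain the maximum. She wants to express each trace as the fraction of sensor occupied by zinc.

**1. When can TPEN mislead?**

It misleads when its biological effects are credited to zinc on rescue alone. In aerated, zinc-free buffer it also captures Cu(I), which oxygen traps as Cu(II), and zinc preloading blocks that capture. Such experiments need copper controls.

**2. Does that apply here?**

No. TPEN arrives after the response is recorded, and the sensor ignores copper and manganese, so binding them cannot shift the minimum.

**3. What should she do?**

She should calibrate as planned, letting both limits plateau and calculating occupancy as (F − Fmin)/(Fmax − Fmin).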